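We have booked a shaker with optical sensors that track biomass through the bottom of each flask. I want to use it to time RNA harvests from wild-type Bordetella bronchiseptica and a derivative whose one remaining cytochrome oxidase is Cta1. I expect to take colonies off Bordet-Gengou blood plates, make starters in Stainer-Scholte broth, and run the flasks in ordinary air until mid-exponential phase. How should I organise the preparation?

Make room for a Stainer-Scholte agar plate between the blood plate and the starter. Without it, your mutant can fail to grow at all, leaving the sensors to record a baseline in a medium that supports the strain perfectly well. You could suspect that its gene expression leaves it ill prepared for the switch, or that a pick from those small colonies holds too few live cells. I wouldn't put money on either yet, but the extra plate works.

1. Streak the mutant on Bordet-Gengou agar with 6% defibrinated sheep blood, and leave it at 37°C for at least 72 hours. Wild type usually takes 48, so it can be streaked a day later.

2. Transfer both strains to Stainer-Scholte agar and keep them at 37°C until you have colonies to pick. Leave some slack in the calendar here. Wild type would start without this passage, but an expression comparison needs cells with matching histories.

3. Pick from those plates into supplemented Stainer-Scholte broth, making a separate starter for each biological replicate. Grow them for 18 hours at 37°C.

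4. Measure the starters in a spectrophotometer and dilute each to an OD600 of 0.1. Use the same flask type, fill volume and shaking speed throughout, since oxygen supply affects respiratory gene expression.

5. Run the flasks at 37°C in air, with a medium-only flask for background. Take a few manual density readings to relate the sensor signal to biomass. The established mutant should grow at much the same pace as wild type.

6. Use each trace to harvest at the same mid-exponential density, and stabilise the RNA immediately.

Count backwards from your booking to fit in both plates and the starter. If they will not fit, move the booking and keep the second plate.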